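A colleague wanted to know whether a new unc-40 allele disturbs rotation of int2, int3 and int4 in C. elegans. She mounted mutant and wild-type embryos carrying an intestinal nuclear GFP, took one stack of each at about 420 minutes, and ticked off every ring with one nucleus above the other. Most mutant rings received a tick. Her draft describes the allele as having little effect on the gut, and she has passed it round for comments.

Stacked nuclei arise in two ways. Either the cells travel around the gut, or the nuclei settle dorsally and ventrally within cells that stay left and right. Her ticks combine the two, so even a nearly fully penetrant defect could look slight. She should repeat the scoring on cell boundaries, including embryos whose nuclei look normal.

1. Cross in an intestinal membrane reporter and a general membrane reporter of another colour.
2. Take confocal stacks about every eight minutes, starting before rotation begins near 340 minutes. Score at about 395–440 minutes, before movement interferes. Rotation is slow, so confirm this window in wild type.
3. Reslice across each ring, finding int2 to int4 between the four-cell int1 and the germ-cell-associated int5. Set the midline by the ventral neurons and the hypodermis between the dorsal muscle quadrants.
4. Check that int2 has closed as a two-cell ring. List rings of three or four cells separately as failed intercalation. A correct count does not establish rotation.
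5. Find both boundaries between the paired cells. Call the ring rotated only if both have moved the same way, centring one cell dorsally and the other ventrally. If they remain near the midlines, it has not rotated, wherever the nuclei sit. One displaced edge or dorsal interdigitation is insufficient.
6. Trace the original right cell to assign direction. Normally it passes beneath the left dorsal muscles while its partner crosses the ventral neurons, a clockwise turn viewed from the anterior. With netrin signalling lost, expect int2 to turn about a third of the time, usually backwards.
7. Compare each ring with stage-matched wild type, allowing for some incomplete controls. Include an established unc-40 mutant, in which int3 and int4 should almost always fail.

A kinked anterior lumen near hatching would further support a defect. She should not extend these criteria to the posterior rings, which turn later.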